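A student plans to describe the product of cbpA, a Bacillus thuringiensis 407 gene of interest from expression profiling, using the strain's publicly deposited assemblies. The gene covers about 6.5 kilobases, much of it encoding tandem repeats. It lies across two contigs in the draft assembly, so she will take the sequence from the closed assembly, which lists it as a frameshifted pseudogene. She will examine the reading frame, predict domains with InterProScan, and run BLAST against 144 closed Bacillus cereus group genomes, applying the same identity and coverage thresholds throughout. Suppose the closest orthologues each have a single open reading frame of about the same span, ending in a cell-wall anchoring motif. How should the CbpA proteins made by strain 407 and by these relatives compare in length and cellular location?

The pseudogene label responds to a break in the reading frame of a deposited consensus sequence. It is not an observation of the protein. If the break exists in the bacterium, translation would stop early and lose the C-terminal anchor, leaving a shorter product that is secreted or degraded. The question is whether something else could produce the same annotation.

Here something readily could. A long tandem array is difficult to assemble, and the draft's contig break within this gene suggests that it has already caused trouble. Closing a genome does not guarantee accuracy across such a region. Misjoined repeats or a single miscalled base in a homopolymer would be enough to create the whole apparent defect. InterProScan and BLAST would inherit that error, however consistently the thresholds were applied.

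A real mutation remains possible, since repeats also mutate readily and laboratory strains can lose surface proteins. Expression profiling does not decide the matter, because a frameshifted gene can still be transcribed. However, gain or loss of whole coding repeats normally preserves the frame. If strain 407 had no mutation at all, the expected picture would be just this one: a troublesome assembly, a full-sized locus and close relatives with intact genes of the same span. Finding the anchor sequence preserved downstream in another frame would fit either an error or a recent mutation.

The likeliest answer is that the frameshift is an assembly or sequencing artefact, and that strain 407 makes a protein much like its relatives' proteins, roughly 2,100–2,200 residues long, exported and attached to the cell wall by sortase. Repeat number may alter the length somewhat. The student should not report a truncated, released protein from this annotation. She should amplify the locus from unique flanks and sequence it with accurate long reads, or Sanger-sequence the disputed position if it can be uniquely primed, then repeat the domain analysis on the verified sequence.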